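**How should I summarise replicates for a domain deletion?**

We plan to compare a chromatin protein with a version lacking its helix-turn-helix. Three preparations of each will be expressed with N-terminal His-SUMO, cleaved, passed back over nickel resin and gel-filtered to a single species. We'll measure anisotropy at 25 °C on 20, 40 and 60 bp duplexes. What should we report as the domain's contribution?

**Best answer**

Both constructs start with the same attachment, so first ask whether your summary would describe the deletion alone. An appendage can block a backup contact that matters only once the main contact is gone. That is probably how a shared tag can spare a full-length protein yet impair its truncation, making the domain look required. Replicates would only repeat that error.

But the tag must be present during binding, and your purification removes it. You also cover several DNA lengths, the other choice that can reverse this comparison.

Analyse as usual. Fit a dissociation constant, KD, for each preparation and duplex. At each length, average the log KD values and report R = KD(truncated)/KD(full-length), with a confidence interval based on the independent preparations. Wherever R is clearly above one, the domain contributes to binding.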